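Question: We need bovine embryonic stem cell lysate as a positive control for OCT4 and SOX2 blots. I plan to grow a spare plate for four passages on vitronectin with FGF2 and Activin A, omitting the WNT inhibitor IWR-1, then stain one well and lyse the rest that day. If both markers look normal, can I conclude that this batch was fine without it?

Best answer: An additive that seems unnecessary in one undemanding condition may still matter in another. Expansin, which loosens plant walls, can aid a cellulose-grafting enzyme on either side of its optimum pH but add nothing at the optimum, possibly because no help is needed there. Similarly, these cells can do without IWR-1 on vitronectin yet need it with a WNT agonist, or on feeders, which probably secrete WNT.

That matters if you extend the conclusion to other conditions, but your cells go straight into lysis buffer. However sensitive to WNT they remain, it cannot change what they contained at harvest. Success without IWR-1 varies among labs, and your planned stain is the check. If it looks normal, go ahead and use the lysate.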